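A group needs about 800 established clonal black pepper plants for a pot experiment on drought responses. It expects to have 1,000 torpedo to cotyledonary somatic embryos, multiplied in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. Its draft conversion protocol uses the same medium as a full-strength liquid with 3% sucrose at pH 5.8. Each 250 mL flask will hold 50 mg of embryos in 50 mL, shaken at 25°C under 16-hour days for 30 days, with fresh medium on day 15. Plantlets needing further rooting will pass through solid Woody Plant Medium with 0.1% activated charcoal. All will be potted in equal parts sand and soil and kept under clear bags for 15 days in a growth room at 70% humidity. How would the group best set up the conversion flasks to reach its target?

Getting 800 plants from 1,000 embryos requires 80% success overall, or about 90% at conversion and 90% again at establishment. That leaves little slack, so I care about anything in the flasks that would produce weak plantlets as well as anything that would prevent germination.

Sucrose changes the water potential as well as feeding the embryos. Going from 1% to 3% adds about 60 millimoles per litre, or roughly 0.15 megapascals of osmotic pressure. That step is mild, but it says nothing about whether sucrose is the right sugar for this stage. Here I rely on limited experimental evidence from black pepper, since no osmotic calculation would predict it. Embryos converted in 3% sucrose tend to keep proliferating and give glassy, weakly rooted plantlets, roughly half of which can die in hardening despite a charcoal passage. Glucose at the same percentage favours stout, branched taproots and can bring both conversion and survival close to complete. Why it does so is unsettled, and other varieties may respond less well.

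I would put 30 g/L glucose and no sucrose in the full-strength, hormone-free conversion liquid at pH 5.8, keeping 50 mg in 50 mL, the shaking, lighting and temperature, and the day 15 change. Plantlets with thick taproots can go straight into bagged pots at about 30 days.

Before committing all the embryos, I would compare three flasks per sugar for root quality and survival in soil. The multiplication cultures should stay on 1% sucrose, because 3% glucose suppresses the proliferation wanted there.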